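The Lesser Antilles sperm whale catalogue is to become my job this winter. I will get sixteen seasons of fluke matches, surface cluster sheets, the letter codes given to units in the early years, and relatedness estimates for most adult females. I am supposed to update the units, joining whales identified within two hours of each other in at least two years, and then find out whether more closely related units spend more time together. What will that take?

If I simply run the rule, meetings in two years will join whales for good, however often they are seen apart otherwise. In one declining Eastern Caribbean population, that can mask a gradual merger or two matrilines often sighted separately. I don't know how common this will be in my catalogue, so the output is provisional and the letter codes stay.

For each unit in each well-covered season, I'll calculate half-weight indices as 2x/(a+b), with x the days two whales shared a cluster, and a and b the days each was identified. I'll split the network by eigenvector modularity, taking values above about 0.3 as a hint of subdivision and flagging whales whose absolute eigenvector values fall below 0.1.

Then I need to see whether those subsets have a sighting gap. They must come from the old codes or another season, or I would be letting chance confirm itself. Year by year, I'll compare same-day identification rates for pairs within and across subsets, leaving out mother–calf pairs. Far lower rates across subsets mean a gap. Thin seasons get "cohesion unknown".

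No gap means the unit stands. If two old units draw steadily towards constant company, I'll keep both codes and date the merger. If the gap lingers or comes and goes, my first try will be one unit with named subsets.

Is this sure to give me the right units? No. It is workable, but it isn't established that screening every unit yields a better list, and no cutoff has been established between a merger and a fluctuating division. Nor can a gap tell me whether whales really separated or we photographed only part of a widely spread unit. What I can see is whether my answer depends on these choices.

So I'll run the kinship tests both pooled and split. And since a single closely related pair of merging units can carry most of a weak trend, I'll repeat the between-unit test without any merging pair I keep separate.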